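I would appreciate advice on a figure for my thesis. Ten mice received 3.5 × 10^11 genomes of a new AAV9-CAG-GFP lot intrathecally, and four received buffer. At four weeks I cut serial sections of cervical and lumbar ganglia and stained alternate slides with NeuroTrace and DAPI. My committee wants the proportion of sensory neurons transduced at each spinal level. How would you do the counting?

Your two main signals arise differently: GFP comes from vector expression, while NeuroTrace binds the neuron's ribosomal RNA. At doses like yours, some strongly expressing neurons lose the latter signal, possibly through disturbed protein synthesis. Counting only stained neurons then selectively discards positives.

Begin on coded images with GFP off, and trace stained neurons that show a nucleus. Call this count N. Now switch on unsaturated GFP and look for untraced cells with a neuron's size, shape and nucleus. Using one threshold from the buffer group, call the positive newcomers A and the original positives P. List doubtful profiles separately.

For each mouse and level, plot both 100 × P/N and 100 × (P + A)/(N + A). The adjustment rests on reasoning, and only your counts will show its size.

Record tight clusters of small nuclei without counting them as neurons, since satellite cells may occupy sites of neuronal death. Grade these nodules and mononuclear cell increases blind on the alternate slides, using hematoxylin and eosin. Wherever you find lesions, label the figure as a percentage of surviving neurons.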